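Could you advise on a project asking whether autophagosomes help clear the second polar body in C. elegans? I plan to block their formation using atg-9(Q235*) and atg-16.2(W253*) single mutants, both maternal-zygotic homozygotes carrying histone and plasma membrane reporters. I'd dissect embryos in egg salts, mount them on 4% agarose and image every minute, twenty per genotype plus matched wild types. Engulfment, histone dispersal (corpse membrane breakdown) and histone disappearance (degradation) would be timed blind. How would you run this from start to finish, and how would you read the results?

Residual autophagosomes could conceal a requirement, but enough would have to persist in both mutants to sustain normal clearance. That is unlikely: maternal-zygotic embryos inherit no wild-type product, and the early atg-9 stop should severely impair formation. Counting LGG-1 or LGG-2 puncta can confirm this.

The mutants also differ in more than autophagosomes, because ATG-16 proteins support LC3 attachment to other membranes. ATG-16.1 remains in the atg-16.2 mutant and can supply some of that activity, making atg-9 the cleaner test. Mounting and illumination effects should cancel against matched wild types.

The plan can run as proposed. Grow the strains together, mount one- or two-cell embryos, and collect z-stacks every minute at constant temperature until the histone signal disappears, allowing roughly two to three hours. Follow the second polar body, normally engulfed around the four-cell stage, and check that divisions keep pace. Time engulfment from a fixed division, then dispersal and disappearance from engulfment, recording unfinished events as censored. Normal timing in both mutants means autophagosomes are dispensable for timely clearance, although LC3 could still act independently of them. A shared delay supports a contribution at that step. A delay in only one suggests a gene-specific function or unequal blockade and calls for rescue.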